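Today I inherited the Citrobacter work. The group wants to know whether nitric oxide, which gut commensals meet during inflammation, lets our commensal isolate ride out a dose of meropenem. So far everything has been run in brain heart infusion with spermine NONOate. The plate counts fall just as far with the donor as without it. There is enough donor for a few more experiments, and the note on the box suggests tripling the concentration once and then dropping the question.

First I'll move the existing dose into minimal salts with 0.4% glucose, keeping an infusion culture beside it. NO inhibits terminal oxidases, but a well-fed enteric cell can apparently preserve its proton motive force through fermentation or alternative electron acceptors. If killing depends on that force, I could spend all our donor in infusion and still miss real tolerance.

The cells must be both grown and treated in their assigned medium, with equal density, aeration and doses. I'll use exponential cultures, since stationary ones may hardly die.

Each medium gets four flasks: nothing added, donor, meropenem, and both. Survival S is final CFU divided by initial CFU, and protection is log10(S with both / S with meropenem). That number is only useful if meropenem kills well in both media.

Two more flasks per medium get the uncoupler CCCP, one with antibiotic and one without, as my positive control. I'll start near 50 µM and adjust so that neither CCCP nor donor is lethal alone. Bactericidal NO would invalidate the test and might even synergize with the drug.

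About 15 minutes into NO exposure, I'll measure membrane potential with 1 µM DiSC3(5), in buffer containing amino acids for infusion cells or glucose for minimal cells. Fluorescence rises with depolarization. Each medium needs untreated and depolarized references so I can size the shift, because a partial drop may protect very little.

If both the shift and the protection are larger in glucose, I'll report medium-dependent tolerance, naming both media. If CCCP alone protects, I'll turn to dose, donor decay and detoxification. If killing persists through deep, lasting depolarization, this mechanism probably doesn't fit our isolate.

I am extrapolating from thin evidence with imipenem in E. coli and Salmonella, and the dye sees only the electrical component. Growth arrest or unequal NO exposure could also explain a difference, so I'll log growth throughout.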